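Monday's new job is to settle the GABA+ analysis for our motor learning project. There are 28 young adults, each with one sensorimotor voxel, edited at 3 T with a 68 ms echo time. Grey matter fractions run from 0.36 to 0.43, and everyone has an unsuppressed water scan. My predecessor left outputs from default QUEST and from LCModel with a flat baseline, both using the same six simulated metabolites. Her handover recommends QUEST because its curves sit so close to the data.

That closeness needs explaining before I trust it. Six metabolites leave the macromolecules, roughly half of my peak, unaccounted for. QUEST could be hiding them inside an overly wide GABA shape that also takes in the 3.2 ppm feature. If so, LCModel's untidy fit may rank our volunteers better.

My main job is therefore a figure showing averaged data, separate components, baseline and residual for each program. Coverage of 3.2 ppm counts against a model, as does a baseline hump at 3.0 ppm. Visible residual peaks alone don't.

Since I can refit, I'll add a macromolecule Gaussian at 3.0 ppm (two protons, 14 Hz full width at half maximum), hold the baseline stiff and report Gaussian plus GABA. I expect only a modest improvement, and I must redraw the figure because the new term can spread too.

I'll also calculate Spearman correlations between grey matter fraction and water-scaled values before tissue correction, dropping bivariate outliers and bootstrapping subjects to compare methods. But even 60 people would leave about ±0.25 of uncertainty. With 28 and such similar voxels, the component shapes will have to decide.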